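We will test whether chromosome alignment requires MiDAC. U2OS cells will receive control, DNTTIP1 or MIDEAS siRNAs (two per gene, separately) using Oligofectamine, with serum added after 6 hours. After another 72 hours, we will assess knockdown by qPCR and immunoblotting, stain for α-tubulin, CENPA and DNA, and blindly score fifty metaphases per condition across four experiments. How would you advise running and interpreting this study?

Your control shares the lipid exposure, serum starvation and timing, so those effects should largely cancel. Sequence-specific off-target effects won't cancel, but they are unlikely to produce the same defect with four siRNAs against two subunits.

Mitotic stage could also differ between groups. If depletion prolongs prometaphase, cells still congressing might be scored as misaligned metaphases. Define eligible cells beforehand as having a bipolar spindle and a recognisable plate, then score CENPA-positive chromosomes lying clearly outside it, using z-stacks. Record prometaphases and abnormal spindles separately so that severe defects aren't discarded. With that definition, any remaining excess would still indicate delayed or failed alignment, so staging is unlikely to overturn your answer.

I would run the study as planned, with fifty metaphases per condition in each experiment and a non-targeting control at the same concentration. Blot both proteins in every knockdown, since losing one subunit can destabilise its partner. A consistent rise in misalignment with both siRNAs against both genes would support a requirement for MiDAC in normal alignment, and an siRNA-resistant rescue would strengthen it. After three days of depletion, the effect could be indirect, through gene expression, so it would not establish that MiDAC acts at the spindle. A negative result is informative only with strong protein depletion.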